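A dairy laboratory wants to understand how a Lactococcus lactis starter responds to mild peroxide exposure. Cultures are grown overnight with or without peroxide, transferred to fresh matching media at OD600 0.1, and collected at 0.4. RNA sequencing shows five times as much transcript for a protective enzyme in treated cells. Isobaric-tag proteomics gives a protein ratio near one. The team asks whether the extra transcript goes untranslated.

Question 1. Why is that conclusion premature?

Bacterial mRNA turns over in minutes, but stable proteins disappear mainly through growth. The inherited biomass fraction is f = starting density/harvest density, here 0.25. Crucially, the control may have inherited more enzyme. Its overnight could have accumulated metabolites that induce the gene, while the treated overnight destroyed the peroxide and relaxed. Matched media therefore offer no guarantee, and the gene need not belong to the general stress response.

Question 2. Could inheritance hide fivefold induction?

Yes. For a stable protein, the expected treated-to-control ratio is [fT + (1 − f)r]/[fC + (1 − f)]. Here r is the mRNA ratio, assumed constant, and T and C are the treated and control inoculum protein levels relative to steadily growing controls. Supposing T = 1 and C = 12, the ratio is 4/3.75, or about 1.07, with entirely normal translation.

Question 3. What should the team do and report?

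Above all, they should measure the enzyme in each inoculum separately and put those values into the formula. Stationary-phase protein or RNA data from each medium are a weaker substitute.

They should also examine abundance, because masking predicts plentiful protein in both conditions despite little control mRNA. Isobaric tags compress ratios, which they can allow for by standardizing RNA and protein log ratios separately.

Next, they should resample after more growth, preferably from exponential precultures. Bringing the control's inherited excess below 10% takes log2[(C − 1)/0.1] doublings, about seven for C = 12. Carryover predicts that the protein ratio will approach the mRNA ratio. This check matters because the evidence for the explanation is circumstantial.

Meanwhile, they should report transcript induction without a detectable protein difference after two doublings, naming carryover as plausible. Post-transcriptional regulation becomes more likely if the gap survives extensive dilution, the enzyme is short-lived, or inoculum levels cannot explain it.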